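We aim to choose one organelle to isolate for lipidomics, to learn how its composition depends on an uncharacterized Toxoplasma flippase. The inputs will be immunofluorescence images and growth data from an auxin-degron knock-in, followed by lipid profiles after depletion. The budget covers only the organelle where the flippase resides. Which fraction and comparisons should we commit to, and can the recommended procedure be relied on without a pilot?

**Choice of fraction.** We will first image untreated degron parasites beside a small-epitope knock-in, using matched stages, a destination marker and a long exposure. Otherwise we could purify the wrong organelle. One putative Toxoplasma transporter appears misplaced with a degron, despite normal growth and a terminus that tolerates small tags.

**Depletion.** We will require normal untreated growth and shape, efficient degradation, degron-free rescue and a concordant independent knockdown.

**Contrast.** For each lipid, we will calculate (degron with auxin − degron without) − (parent with auxin − parent without), and report untreated strain differences separately.

**Need for a pilot.** The four-group design separates strain from auxin effects by construction and needs no trial. The location and depletion must be tested for this flippase. The shift is known for only one protein, its cause is unsettled, and a small tag can also mislead, so lingering doubt will prompt another tag position.

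**Decision.** If the images agree, we will isolate the shared organelle. Otherwise we will provisionally choose the small-tag organelle and isolate it from the validated degron line and its parent.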